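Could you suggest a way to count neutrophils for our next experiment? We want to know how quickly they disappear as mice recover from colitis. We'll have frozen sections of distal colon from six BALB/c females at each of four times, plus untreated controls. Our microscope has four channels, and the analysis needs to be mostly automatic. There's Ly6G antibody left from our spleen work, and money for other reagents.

The tempting move is to carry your spleen marker into a new organ and let it define the cells. But being exclusive among one organ's cells says little about another's, and software will count every lookalike. Even the usual combination of markers for dendritic cells goes astray in mouse colon, where it takes in a set of macrophages too.

For you, the lookalikes would be the lining cells. As ulcers heal and those cells return, they could keep the count high after the neutrophils have gone, making resolution seem slow.

Absorptive cells in the distal colon express Ly6G strongly even in healthy mice, while the proximal lining has little or none. It is real expression, so better blocking won't remove it.

Buy antibodies to neutrophil elastase and E-cadherin, and add DAPI. Always sample at the same distance from the anus. Have the program identify epithelium first and then count elastase-positive cells lacking E-cadherin. Check some for ring-shaped or lobed nuclei, and score those inside the epithelium yourself. Report each mouse's total per millimetre of muscularis mucosae. This procedure hasn't been benchmarked, so try it first on inflamed and untreated tissue. The untreated sections should give close to zero, with no rows of counted cells along the surface.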